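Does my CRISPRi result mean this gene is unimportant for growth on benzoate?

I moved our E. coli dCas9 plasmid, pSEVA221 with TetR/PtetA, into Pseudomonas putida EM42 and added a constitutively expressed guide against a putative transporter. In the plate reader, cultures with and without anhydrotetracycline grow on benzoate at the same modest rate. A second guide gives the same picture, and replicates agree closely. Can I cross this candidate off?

Not yet, because both cultures may be knocked down. A TetR/PtetA cassette that switches properly in E. coli can be nearly fully active without inducer in EM42, even on pSEVA221. With induction around 1-fold, matching curves are what you would see whether or not the transporter matters.

Compare growth with a non-targeting-guide strain, and measure the target transcript in both. Then put GFP in place of dCas9. Read fluorescence per unit optical density in both species at zero, one and two hours, with zero or 0.5 µM anhydrotetracycline. Include empty-vector wells, since medium blanks miss cellular autofluorescence. Calculate (induced − empty)/(uninduced − empty).

Strong signal in both conditions and a ratio near one indicate constitutive expression, which cytometry can confirm. In that case, use the non-targeting strain as your reference, and change or retune the regulator if you need timed knockdown.

Do run the check, as support for this failure is thin and labs' experiences differ. Other Tet cassettes, including some called TetR/PtetA, remain inducible in P. putida.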